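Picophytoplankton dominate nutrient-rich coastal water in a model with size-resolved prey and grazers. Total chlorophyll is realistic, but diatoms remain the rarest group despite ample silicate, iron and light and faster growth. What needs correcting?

Most likely the picophytoplankton are undergrazed because all grazers share one low-prey refuge. In real coastal water, fast-growing flagellates cap their biomass, leaving extra nutrients for larger cells. Total chlorophyll can look right either way.

If the refuge is shared or absent, give each grazer a threshold T = 0.012 V^0.27 mmol C/m³, with its volume V in µm³. Replace its total preference-weighted prey F with max(F − T, 0) in the feeding response. Small grazers can then crop small cells while diatoms accumulate. The scaling is provisional, so try a coefficient of 0.025 too, checking against observed composition.

If diatoms stay rare, output each group's realized growth, grazing and sinking losses per unit biomass, then check these in order:

- If small grazers are scarce or ineffective, confirm that their prey window covers the smallest cells. Try maximum ingestion of 3 to 6 per day, halve their half-saturation, or reduce predation on them.
- If grazing takes nearly all diatom growth even when diatoms are rare, their predators are too effective, perhaps sustained by other prey. Make ingestion decline with grazer size, to about 0.5 to 1 per day for copepods, and reduce diatom palatability or raise top grazer mortality.
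- If sinking dominates diatom losses, check its units and try 0.1 to 1 metre per day for healthy cells.
- If realized diatom growth is far below its maximum, check nitrogen and phosphorus half-saturations and ammonium inhibition.

Test each change in a box model with increasing nutrient supply. Picophytoplankton should level off while diatoms keep rising. If that still fails, add prey switching or quadratic picophytoplankton mortality representing viruses, bearing in mind that these partly impose the coexistence you want.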